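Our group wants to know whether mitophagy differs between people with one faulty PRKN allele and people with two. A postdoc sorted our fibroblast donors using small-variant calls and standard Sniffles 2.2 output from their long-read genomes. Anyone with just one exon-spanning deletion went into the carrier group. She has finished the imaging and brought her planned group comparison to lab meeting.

The comparison depends on carrier labels that are not yet established. Default filtering can drop a second, larger deletion, placing biallelic donors among the carriers and blurring any difference. Leave those donors unassigned until you have plotted copy number, 2 × binned depth / diploid baseline, through the gene and megabases of flank. Call again using `--long-del-coverage 1.5 --long-dup-coverage 1.1`, keeping new events that depth and junctions support. Plateaus at three or four copies matter even if retuning and realignment yield no call. Phase second variants, regroup, and then compare mitophagy.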